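Bafilomycin is meant to help us measure cellular recycling, by stopping disposal so that we can see how much material piles up. Unfortunately, it also turns up a signal that initiates recycling, probably through oxidative stress. Your well-fed control is now a stimulated sample.

SiR-actin is meant to show the skeleton of a living cell. But it can raise blisters on HeLa cells, probably by holding their filaments too firmly, so the outline you measure is partly the stain's work.

The chemistry differs, but both times the act of looking is a treatment.

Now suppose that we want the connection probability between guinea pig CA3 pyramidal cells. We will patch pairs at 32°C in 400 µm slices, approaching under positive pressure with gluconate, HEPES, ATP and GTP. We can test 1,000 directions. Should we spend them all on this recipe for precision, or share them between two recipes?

Ask yourselves which sample escapes the measuring reagent. With one recipe, none does, and a disturbance common to all samples looks like nature. The pipette fluid is our drug or stain, and transmission is what it might disturb. We could end up calling this species sparsely wired.

In rat CA3, whole-cell recording can hide connections, possibly because approaching pipettes release ATP and GTP. Clean recordings give 1% or less, while nucleotide-free pipettes or voltage imaging give 4–5%. For guinea pigs that is only a suspicion, so share the effort. Interleave about 500 directions with nucleotides and 500 without, in separate matched slices, watching for rundown. Masking should show up as a higher rate without them. Look for it before invoking biology or cut axons.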